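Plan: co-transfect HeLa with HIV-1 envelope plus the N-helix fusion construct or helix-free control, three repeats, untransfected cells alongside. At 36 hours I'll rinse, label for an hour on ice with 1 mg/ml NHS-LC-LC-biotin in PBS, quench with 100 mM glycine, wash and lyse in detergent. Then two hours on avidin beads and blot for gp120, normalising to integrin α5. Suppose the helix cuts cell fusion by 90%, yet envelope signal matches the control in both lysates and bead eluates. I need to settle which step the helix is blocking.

Equal envelope in the lysates argues against reduced expression. Equal envelope in the eluates would ordinarily mean normal delivery to the surface, placing the block at fusion itself. That inference requires the biotin to stay outside the cells.

NHS-LC-LC-biotin, however, lacks the charged sulfonate group of the surface-labelling reagent and crosses membranes. Ice stops endocytosis but only slows diffusion, and an hour at roughly 2 mM gives ample opportunity to label proteins in the ER and Golgi. Quenching with glycine afterwards cannot undo that.

This matters because much of the envelope protein is normally intracellular, and a co-expressed N-helix could plausibly bind it in the secretory pathway and hold it there. Retained envelope would still be captured on avidin, so the eluates could match despite a large loss from the surface. Integrin α5 corrects for recovery and untransfected cells establish antibody specificity, but neither reveals internal labelling. All three repeats would share the same fault.

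I should switch to sulfo-NHS-LC-LC-biotin and probe the eluates for an internal protein such as BiP, which should be essentially absent, with a no-biotin sample to check sticking to the beads. I should also resolve gp160 from gp120, since the antibody will probably see both and impaired cleavage would itself prevent fusion. Flow cytometry for envelope on live, unpermeabilised cells would give an independent surface measurement.

If surface gp120 then falls while total envelope holds steady, the helix is affecting trafficking, processing or gp120 retention. If cleaved envelope is present at the surface in normal amounts, the block lies after delivery, consistent with interference in gp41 refolding.

As planned, the experiment shows that the helix inhibits fusion without lowering total envelope, but it cannot distinguish failed transport from a block at the surface. I need the membrane-impermeant reagent before assigning the step.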